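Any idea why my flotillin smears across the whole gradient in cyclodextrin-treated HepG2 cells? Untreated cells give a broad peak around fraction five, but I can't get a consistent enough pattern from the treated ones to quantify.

Most likely the smear is the treatment working. Partial lipid extraction leaves flotillin in membranes with a range of densities, so small differences in depletion change the pattern. Use fresh cyclodextrin in serum-free medium, say 10 mM for 30 minutes at 37 °C, and fix the volume and confluence, since clumpy HepG2 cells deplete unevenly.

Next I'd suspect cell loss, because treated cells detach and, if you're using Triton, that raises the detergent-to-protein ratio. Match protein before extraction and keep everything ice-cold. If many cells lift, drop to 5 mM. Gradient variation is less likely given your controls, though their broad peak makes it worth checking.

To separate these, treat three dishes, measure protein and cholesterol in each, and run one lysate on duplicate gradients. Disagreeing duplicates point to pouring or collection, variable cholesterol per mg to the treatment, and low protein to cell loss. Blot transferrin receptor too, as it should stay at the bottom after Triton and smears if extraction is incomplete. If cholesterol matches untreated cells, the treatment may still have acted, since cyclodextrin can also remove phosphatidylcholine and sphingolipids. That may not apply in HepG2, so check both per mg protein by thin-layer chromatography before raising the dose.

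You don't need a peak to quantify. Define the light fractions from your controls, perhaps four to six, and report their share of total flotillin, with each gradient on one blot. If that stays noisy, use a 5/35/40% sucrose step gradient and compare pooled light and heavy fractions.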